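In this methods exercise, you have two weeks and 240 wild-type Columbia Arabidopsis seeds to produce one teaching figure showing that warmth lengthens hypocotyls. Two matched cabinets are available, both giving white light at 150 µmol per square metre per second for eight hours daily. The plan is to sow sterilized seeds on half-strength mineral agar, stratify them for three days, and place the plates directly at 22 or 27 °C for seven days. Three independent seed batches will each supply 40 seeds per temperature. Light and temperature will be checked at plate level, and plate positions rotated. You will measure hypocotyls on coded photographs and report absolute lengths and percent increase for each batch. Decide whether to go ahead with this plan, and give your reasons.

I need a visible difference from a single run, since three days of stratification and seven of growth leave only four spare. I am relying on Columbia responding to 27 °C under this particular lighting, which nobody has measured in these cabinets.

How might it fail to respond? Bright light keeps phytochrome B active and suppresses the PIF4 and auxin pathway through which warmth promotes elongation. At 150 µmol, both groups might conceivably stay short. But the lights are on for only eight hours, and I know that long nights allow substantial elongation in this plant, with warmth speeding the loss of active phytochrome. Could those nights instead stretch the cool seedlings so far that no room is left for an increase? That would worry me in darkness or very dim light, but eight hours at this intensity should keep them far below their etiolated length. Neither argument persuades me that the response would disappear.

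I also wonder about putting the plates straight into the two temperatures. If warmth inhibited germination, the warm seedlings would be younger and might look misleadingly short. However, stratified Columbia seed normally germinates well at 27 °C, with serious inhibition setting in at around 30 °C and above. A few hours' difference in either direction is small against seven days and an expected increase of perhaps half again or more. A shared germination period would change little for this figure.

With one cabinet per temperature, my batches replicate the seeds and not the cabinets. Still, the cabinets are matched, light and temperature are checked at the plates, and positions rotate, so I see no credible remaining difference large enough to imitate this effect. Forty seeds per batch at each temperature uses exactly 240 and tolerates a few failures, while coded photographs protect the measurements.

I am very confident that all three batches will have longer hypocotyls at 27 °C, though less sure of the exact percentage. I will go ahead with the plan unchanged.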